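It is easy to mistake every viral RNA of 21 to 23 nucleotides for part of a cell's antiviral silencing response. In material infected with the virus LCMV, that window also catches fragments that probably come from messenger RNA ends. An extra base in their sequence gives them away.

Length also misleads biochemists watching a copying enzyme, reverse transcriptase, hop between templates. Hops to the wrong template can yield products as long as the intended ones, swelling the band being measured. Both tallies run high because size has stood in for identity.

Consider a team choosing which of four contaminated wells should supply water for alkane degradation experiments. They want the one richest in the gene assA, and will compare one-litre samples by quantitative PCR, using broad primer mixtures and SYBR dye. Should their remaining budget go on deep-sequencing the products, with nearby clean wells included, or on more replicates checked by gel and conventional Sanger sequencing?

A gel band is another size window, and its unwanted entries here are unrelated genes copied by the broad primers. The dye lights up with all of them, so the winning well might simply offer the most stray targets. Replicates would repeat that error. Sequence information helps, as in both earlier cases, but it must come from individual molecules. A Sanger read blends them, and can match assA even when most distinct sequences cannot be identified as that gene.

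The team should buy the deep sequencing and regard the counts as possibly inflated meanwhile. They should search the reads against a general database and multiply each count by the fraction confirmed as assA. Though only a rough adjustment, this should reveal whether their favourite still leads the others and exceeds the clean wells.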